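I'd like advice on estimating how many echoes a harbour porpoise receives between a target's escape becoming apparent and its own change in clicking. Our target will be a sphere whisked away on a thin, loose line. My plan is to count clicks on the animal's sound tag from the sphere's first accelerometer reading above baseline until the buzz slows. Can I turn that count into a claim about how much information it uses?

Your count could include echoes that carry no news of the escape. Accelerometer onset can precede echo range reversal by about 100 ms, enough to roughly double the count, though the evidence is limited and you should measure your own gap. That interval may contain unnoticed line tightening and rotation, or perceptible movement.

Put both recorders on one clock and build an echogram from the tag's audio. Report latencies and click counts from accelerometer onset, first echo change and reversal. For now, make only the claims that survive all three counts.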